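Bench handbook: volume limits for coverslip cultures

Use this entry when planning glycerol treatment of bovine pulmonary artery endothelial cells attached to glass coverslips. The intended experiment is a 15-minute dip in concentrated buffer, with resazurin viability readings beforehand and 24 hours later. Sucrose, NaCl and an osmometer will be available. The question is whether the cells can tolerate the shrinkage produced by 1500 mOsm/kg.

1. Prepare both sucrose and NaCl in isotonic buffer. Attached cells of this type show lower viable yield after 15 minutes in sucrose at equal calculated osmolality. Other labs' findings are mixed, so measure the difference here.
2. Match the solutions by osmometer at 1500 and 2000 mOsm/kg, because recipes only estimate osmolality.
3. Rinse replicate coverslips and isotonic controls alike. Image before and after, because detachment also lowers the signal.
4. Divide each final-to-initial reading by the control ratio to correct for seeding and growth.
5. If yields agree, use either solute within this range. If they differ and cells are missing, try gentler rinsing.
6. If disagreement persists, test both from 500 to 4000 mOsm/kg in steps of 500 to locate each decline.

A trainee asks, "Do we actually know why sugar would be worse?"

No. Thick sucrose solutions might pull cells off, or their real osmolality might exceed the calculation, but both are guesses. Set your limit below the harsher solute's decline, and verify it with full glycerol loading and removal.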